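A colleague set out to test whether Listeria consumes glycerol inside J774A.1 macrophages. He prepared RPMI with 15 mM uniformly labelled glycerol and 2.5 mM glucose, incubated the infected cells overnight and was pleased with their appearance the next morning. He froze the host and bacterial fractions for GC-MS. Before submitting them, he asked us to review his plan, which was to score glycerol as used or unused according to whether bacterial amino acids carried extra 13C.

Label in an intracellular bacterium depends on the tracer first getting through the host cell. With these macrophages, the small amount of glucose he included can prevent glycerol from labelling either partner. Their healthy appearance says nothing about delivery, so his rule could score a glycerol user as a non-user.

He should examine the host fraction as well. If both fractions are at natural abundance, the correct verdict is that the run was uninformative.

For the repeat, he should keep glucose during cell growth and wash it away at infection. The replacement medium should be glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine, with no glucose in later changes. Harvesting at about six hours limits the damage from withdrawal, which he can assess from viability and bacterial counts in a parallel glucose-fed infection.

Evidence for the interference is slim and its mechanism unproven, so his frozen samples are worth analysing beside the new ones. Bacterial enrichment clearly above the host's in the repeat would support direct glycerol use under glucose-free conditions.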